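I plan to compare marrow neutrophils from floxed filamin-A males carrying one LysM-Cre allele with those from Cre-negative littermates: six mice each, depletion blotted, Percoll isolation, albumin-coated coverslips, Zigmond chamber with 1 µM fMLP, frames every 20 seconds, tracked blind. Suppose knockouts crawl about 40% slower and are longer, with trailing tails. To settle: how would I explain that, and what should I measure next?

Let's start with what tracking measures, which is displacement of the cell body. That requires the front to advance and the rear to let go. A cell that mainly fails to protrude tends to stay compact, whereas a long cell with a trailing tail suggests a working front and a lagging rear.

Now suppose filamin-A did nothing. Could we still see this? Only the knockouts carry Cre, and the insertion disrupts one lysozyme M copy. But the other copy remains, lysozyme isn't part of the motility machinery, and heterozygous LysM-Cre neutrophils generally behave normally. Cre would have to cause both a 40% slowdown and a distinctive tail defect, which is unlikely. Cre-only mice would close that formal gap, but we needn't withhold an interpretation.

Could we be comparing different cell mixtures? Percoll preparations include immature neutrophils and some other cells, which could lower mean speed. We would need a large shift in composition, and those cells should mostly look round and sluggish, so they explain the tails poorly. A cytospin would check this. Cells escaping deletion would shrink the difference, and the blot limits that concern.

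So we'd read this as filamin-A being needed for efficient rear retraction during crawling. Either the rear pulls too weakly, through reduced RhoA and myosin II activity or poor cortical coupling, or it sticks too firmly, since filamin restrains integrins and Mac-1 binds albumin-coated glass. Next we'd measure front and rear velocities separately, then fMLP-stimulated RhoA-GTP and the amount and location of phosphorylated myosin light chain. Alongside that, we'd measure adhesion and try partial CD11b blockade. Reduced rear myosin activity with normal adhesion would favour a contraction defect, while stronger adhesion with normal myosin activity and rescue by blockade would favour failed release.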